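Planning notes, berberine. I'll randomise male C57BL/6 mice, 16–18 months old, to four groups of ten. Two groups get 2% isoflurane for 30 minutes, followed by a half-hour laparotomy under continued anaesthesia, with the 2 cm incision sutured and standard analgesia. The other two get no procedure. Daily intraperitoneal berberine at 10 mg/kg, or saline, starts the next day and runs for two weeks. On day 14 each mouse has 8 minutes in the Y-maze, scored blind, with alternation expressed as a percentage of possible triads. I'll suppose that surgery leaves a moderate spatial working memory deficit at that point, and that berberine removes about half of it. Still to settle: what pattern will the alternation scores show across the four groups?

Your score begins as a mouse's memory of the arms it has just visited, and that memory has to become movement before you can count it. A sore or sedated animal might barely explore. By day 14, though, the incision should have healed, and the isoflurane and perioperative analgesia will be long gone. Berberine can reduce activity acutely, but at 10 mg/kg it is unlikely to stop exploration, particularly if you test before that day's injection.

Movement then becomes a sequence of entries, and the sequence becomes overlapping triads. Dividing the three-different-arm triads by total entries minus two leaves most of the activity difference behind. Inactivity would matter if mice made fewer than roughly eight to ten entries, whereas eight minutes should give even these older animals roughly 15 to 30. Report entries alongside alternation so that this is visible.

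The last place the effect could disappear is the bottom of the scale. A mouse choosing randomly between the other two arms scores 50%, and healthy mice of this age score roughly 60 to 70%. If surgery drove memory well below what the task can detect, partial recovery could be hidden. The moderate deficit you are supposing should leave scores above chance, so the window is narrow but usable.

I would therefore expect the two unoperated groups to be highest and similar, surgery plus saline to be lowest, and surgery plus berberine to fall about halfway between. As rough illustrations, that means 66% for unoperated saline, 66% for unoperated berberine, 56% for surgery with saline and 61% for surgery with berberine. Nothing you have assumed implies a benefit in unoperated mice. Individual scores will overlap considerably, so a five-point rescue may not reach significance with ten per group, but that is the expected pattern of means.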